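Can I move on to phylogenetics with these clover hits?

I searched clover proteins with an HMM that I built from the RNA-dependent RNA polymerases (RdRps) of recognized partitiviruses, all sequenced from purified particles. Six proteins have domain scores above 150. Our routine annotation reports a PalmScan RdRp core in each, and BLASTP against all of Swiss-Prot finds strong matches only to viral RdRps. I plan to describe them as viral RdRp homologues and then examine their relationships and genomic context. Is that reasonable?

Best answer: Yes, that reading is sound, and you can carry on.

Strong profile matches become misleading when the training alignment contains something other than what its name promises. This has happened with Pfam's PF05919 and PF00680, whose alignments have included reverse transcriptase (RT) relatives. Such a profile recognizes cellular RTs too, so its users need to divide the alignment by phylogeny, make RdRp and RT profiles, and see which scores each hit higher.

You built your own profile entirely from the polymerases of established partitiviruses. There is no RT group in it to separate, so splitting would accomplish nothing. Comparing candidates against RTs is still sensible with a clean profile, but your routine annotation has covered that. Swiss-Prot contains RTs, none matched strongly, and PalmScan classified the cores as RdRps.

Go ahead with the tree, including a few RTs as outgroups so that the candidates are free to fall outside the viruses. Then inspect the contigs as planned. Clover DNA flanking a gene is the evidence you would need to call it an integrated copy.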